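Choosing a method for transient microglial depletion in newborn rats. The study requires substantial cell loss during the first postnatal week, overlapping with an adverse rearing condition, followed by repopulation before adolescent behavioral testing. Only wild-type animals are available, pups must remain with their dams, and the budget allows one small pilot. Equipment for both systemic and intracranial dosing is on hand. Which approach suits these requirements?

Intracranial clodronate liposomes are the best fit. They work in wild-type neonatal rats, deplete within a few days and allow repopulation roughly one to two weeks after injection. One or two injections also disturb maternal care less than daily dosing, which matters when rearing is your variable.

I'd start with 1 µL of standard 5 mg/mL suspension per lateral ventricle at P1 and P4, delivered slowly through a glass pipette under hypothermia. Include PBS liposome, saline and uninjected littermates in both rearing conditions. Empty liposomes can alter newborn microglia, so clodronate might prevent a deficit that the vehicle or surgery helped create. That interaction is unproven, and a similar deficit in all three controls argues against it. Rewarm pups fully before returning them to the dam. If you care about one region, especially one far from the ventricles, inject it directly, because liposomes penetrate tissue poorly.

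Spend the pilot on about three litters, counting Iba1 cells in your target region at P3, P7 and the intended testing age, with three or four pups per liposome group at each. Look for around 70% loss followed by recovery, and check weight, ventricle size and astrogliosis. Include adversely reared pups, as they may tolerate surgery less well.

A systemic CSF1R inhibitor such as PLX3397 is the fallback, and is preferable if you need brain-wide depletion. However, it requires repeated dosing, affects peripheral macrophages and is less well established in rat pups than in mice.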